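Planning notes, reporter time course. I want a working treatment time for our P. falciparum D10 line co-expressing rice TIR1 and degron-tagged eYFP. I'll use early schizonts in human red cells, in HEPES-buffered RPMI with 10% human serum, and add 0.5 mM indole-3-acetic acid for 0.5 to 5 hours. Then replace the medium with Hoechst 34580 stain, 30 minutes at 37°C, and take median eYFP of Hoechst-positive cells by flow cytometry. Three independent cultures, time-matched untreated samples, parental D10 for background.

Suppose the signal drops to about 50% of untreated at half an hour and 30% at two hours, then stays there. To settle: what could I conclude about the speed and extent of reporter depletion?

eYFP dims when the cytosol acidifies, and indole-3-acetic acid is a weak acid, so could it lower the signal without any degradation? With a pKa near 4.8, only roughly 0.2 to 0.3% is in the permeant, uncharged form at culture pH. The medium is buffered, and even 0.5 mM acid entering the parasite is small against a cytosolic buffering capacity of roughly tens of millimolar per pH unit. The cells also spend 30 minutes in replacement medium before reading, which should reverse any pH effect or direct quenching. Neither could plausibly explain a 70% loss that develops over two hours and survives washout.

I can therefore read the fall as reporter depletion. With parental background subtracted, about half is gone after a 30-minute treatment and about 70% after two hours. Time-matched untreated samples account for changes in expression as the schizonts mature. Most of the eventual loss, 50 of the 70 percentage points, comes with the shortest exposure. These are treatment times followed by a fixed staining step, so they describe the speed under this protocol without giving an exact half-life.

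Depletion is rapid but incomplete, with the median cell retaining about 30% of its signal. That plateau could reflect continued synthesis balancing degradation or a pool that escapes it.

Working treatment time: two hours. Going on to five gains nothing, and 30 minutes will do when a twofold reduction is enough.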